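A quick reader would take sparse Pseudomonas colonies to mean few living bacteria. Yet half an hour in phosphate-buffered saline can leave viable cells unable to form colonies on rich agar containing triclosan, an antimicrobial that they normally resist. Nobody knows why.

I also read that B16F10 melanoma cells, once crowded, make smaller or fewer tumours in mice despite high viability, probably because they have shifted towards slower growth. In both cases, earlier treatment changes a later response while the cells pass for healthy.

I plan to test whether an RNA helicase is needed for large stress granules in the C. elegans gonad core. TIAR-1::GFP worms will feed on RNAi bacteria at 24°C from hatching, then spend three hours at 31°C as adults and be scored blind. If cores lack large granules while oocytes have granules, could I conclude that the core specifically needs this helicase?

Here too, something precedes the test. Growth at 24°C corresponds to the saline or the crowding, and oocyte granules offer the same false comfort as viability. The mechanisms needn't be related, but warm rearing alone produces this very pattern, so I could be crediting an irrelevant gene.

Because 24°C rearing nearly abolishes large core granules, I'll raise both knockdown and empty-vector worms at 20°C from hatching, using a knock-in if the transgene silences. I'll interpret a loss only if about 85% or more of heated empty-vector animals show large core granules.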